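When does getting the same answer twice prove little? Geneticists sizing long DNA repeats can rerun one PCR product and see the same peaks, yet find them shifted after a fresh PCR, possibly because few long molecules get copied. Repetition cannot expose uncertainty in a step that never changes.

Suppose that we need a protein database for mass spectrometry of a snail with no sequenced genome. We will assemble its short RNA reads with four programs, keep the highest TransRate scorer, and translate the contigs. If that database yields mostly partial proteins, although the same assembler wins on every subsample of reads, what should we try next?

Those subsamples, like the reruns, leave an influential step untouched: here, the definition of quality. Unlike a PCR, though, a score has systematic preferences, so it takes a different score to expose them. TransRate tends to reward correctness and low duplication while forgiving fragmentation. We might order more sequencing when whole proteins already sit in a rejected assembly.

The next move is to rescore all four with RSEM-EVAL, using identical reads and one minimum contig length, such as 200 bases. It can nearly reverse TransRate's order, although labs report mixed results, so check your own. It is no neutral referee either, since it follows completeness and tolerates duplicates and false joins despite its size penalty. Either score alone largely fixes the winner. Count known proteins covered almost entirely by one contig, and among the leaders choose the assembly with the fewest duplicated BUSCOs, benchmark genes expected to occur once.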